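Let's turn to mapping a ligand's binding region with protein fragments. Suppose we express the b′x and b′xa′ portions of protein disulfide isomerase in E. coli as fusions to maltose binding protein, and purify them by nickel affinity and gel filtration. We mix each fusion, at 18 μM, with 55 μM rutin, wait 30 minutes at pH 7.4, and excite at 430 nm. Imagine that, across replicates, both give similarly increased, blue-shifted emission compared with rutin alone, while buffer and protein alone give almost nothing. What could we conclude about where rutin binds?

Let's start with what the signal means. Rutin fluoresces weakly in water, and brighter, blue-shifted emission is what we expect when it is held in a less polar, more rigid site. Protein alone gives almost nothing, so scatter and fluorescent contaminants are poor explanations. Now we list what both samples share: b′x, the maltose binding protein, the histidine tag and the purification history.

Could the sugar-binding tag be holding rutin by its sugar? To explain the result, it would need appreciable occupancy at tens of micromolar and would also have to change the environment of the flavonol rings. But its cleft is specialised for α-1,4-linked glucose chains, whereas rutin carries rhamnose linked 1,6 to a single β-linked glucose. That is a poor match. Incidental binding elsewhere on the tag is possible, but b′ offers a much better candidate, an exposed hydrophobic pocket whose normal job is binding substrates and which also accepts small ligands.

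What about the nickel column? Rutin chelates metals, and some of its complexes fluoresce, so carried-over metal deserves a thought. However, gel filtration removes free nickel and imidazole, and any nickel left on the histidine tag would tend to quench emission. It is the wrong direction for what we see.

So our best reading is that rutin binds within b′x, and that a′ is not required and adds no evident signal. Since the tag is common to both constructs, running tagged maltose binding protein alone would close that formal gap, and we expect it to look like free rutin. We haven't separated b′ from the x linker, shown equal affinities from this single concentration, or excluded additional sites that are optically silent or lie in the untested a and b domains.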